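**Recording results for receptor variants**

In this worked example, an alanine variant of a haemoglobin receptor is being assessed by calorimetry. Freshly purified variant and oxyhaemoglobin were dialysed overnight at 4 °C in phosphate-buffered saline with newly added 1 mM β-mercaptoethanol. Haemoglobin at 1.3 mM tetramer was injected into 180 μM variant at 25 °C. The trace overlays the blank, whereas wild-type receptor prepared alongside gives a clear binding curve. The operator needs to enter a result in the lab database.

1. Read the sample history. A flat trace is suspect when millimolar oxyhaemoglobin has stood overnight without reductant, which probably allows oxidative damage. Here the dialysis included fresh reductant and the wild type bound, so accept the preparation and analyse the run normally.
2. Subtract the full haemoglobin-into-dialysate titration. Tetramers dissociate on dilution, and their heat must not be counted as binding.
3. Inspect the corrected heats. If they show no trend, do not fit them, because a dissociation constant fitted to noise has no meaning.
4. Repeat the run and its blank at a second temperature. The substitution may have brought the binding enthalpy close to zero at 25 °C.
5. Compare variant and wild type by pull-down or NMR. A weakened variant can still bind while producing no heat above the haemoglobin background.
6. Enter "no binding detected by calorimetry", together with the concentrations, temperatures and follow-up results. This wording records a valid negative without claiming that all affinity has been lost.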